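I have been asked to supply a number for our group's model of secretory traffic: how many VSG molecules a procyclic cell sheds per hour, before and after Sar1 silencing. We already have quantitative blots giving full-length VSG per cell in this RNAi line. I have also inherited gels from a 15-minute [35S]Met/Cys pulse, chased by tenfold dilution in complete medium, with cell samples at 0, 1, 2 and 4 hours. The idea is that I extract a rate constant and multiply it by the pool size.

First I must establish that labeling stops at time zero, and put cycloheximide in the chase if it does not. Certain VSG-expressing procyclic RNAi lines go on incorporating for as much as 30 minutes after dilution. If ours gains a fifth more label, the apparent half-time will be about a quarter too long, and the flux I hand over will be about a fifth too low. The old gels skip that window and lack medium samples, so they cannot reassure me.

I should not assume the worst, since the observation is thinly replicated and dilution has sufficed in other procyclic work. I will run short chases of silenced and unsilenced cells, taking cells and medium at 0, 5, 10, 20 and 30 minutes, with 0, 10, 30 or 100 µg/mL drug. If full-length plus shed VSG holds level without drug, I can use the inherited gels. If it grows, I need fresh data at the smallest dose that flattens it. Starting the old curves at their highest point is tempting, but some VSG will have left by then.

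For a rerun, I will warm the complete medium with the drug in it, label for 15 minutes at 10⁸ cells/mL, mix in nine volumes, and put the first aliquot straight on ice. Both cultures get identical treatment, with three biological replicates followed for four hours. I will immunoprecipitate both fractions and look for a steady total as precursor gives way to fragment. A falling total would suggest degradation or poor recovery, and I could not simply count that loss as shedding.

Then I will fit F(t) = exp(−kt), record the half-time ln(2)/k, and calculate flux as k times the pool, assuming an approximately steady state. I will carry the confidence intervals through and flag half-times longer than the chase.

The modelers should know that k lumps together ER exit, delivery and cleavage. I will also compare late slopes with and without cycloheximide, since their model describes cells that are still translating.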